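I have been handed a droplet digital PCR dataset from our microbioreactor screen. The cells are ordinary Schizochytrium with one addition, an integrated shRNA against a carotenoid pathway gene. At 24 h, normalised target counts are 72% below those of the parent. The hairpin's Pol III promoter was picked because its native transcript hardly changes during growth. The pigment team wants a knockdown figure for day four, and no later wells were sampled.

Precise counting only tells me about day one. Silencing in this organism weakens as a culture ages, even with an apparently steady promoter, possibly because there is no RNA-dependent RNA polymerase (RdRP) to amplify it. Supplying an RdRP recovers roughly 20% at 96 h, so I will borrow that as my discount. Subtracting 20 points gives 52%, while dividing by 1.2 gives 60%. I will quote 52–60% as provisional, since the direction is firmer than the size, and request 60 and 96 h wells next time.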